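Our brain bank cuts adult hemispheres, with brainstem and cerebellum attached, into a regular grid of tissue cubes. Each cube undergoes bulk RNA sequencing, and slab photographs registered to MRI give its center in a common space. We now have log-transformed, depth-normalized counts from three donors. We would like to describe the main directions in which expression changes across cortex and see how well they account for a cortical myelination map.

Estimate the gene weights from every cube, and apply the cortical mask only to the resulting scores.

To see why, model one gene's log abundance along a direction u as g = a + bu + noise. For n cubes with independent noise of variance σ², the estimated slope has variance σ²/[n Var(u)]. Dropping noncortical cubes reduces n and, if u is a biological axis spanning the brain, also cuts its range. Both losses blur the slope, whichever instrument measured the RNA.

Partial least squares pools such trends across genes by maximizing Cov(Xw, Yc) over unit vectors w and c. Here X is centered expression, corrected for donor across all structures together, and Y is standardized (|x|, y, z). Cross-validate the number of components, refit, and obtain T = XR from the rotation matrix R. Interpolate cortical scores onto the surface, parcel scores and myelination identically, and regress myelination on all components.

This argument is idealized and direct evidence is sparse, so bootstrap the R² difference against a model trained on cortical cubes.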